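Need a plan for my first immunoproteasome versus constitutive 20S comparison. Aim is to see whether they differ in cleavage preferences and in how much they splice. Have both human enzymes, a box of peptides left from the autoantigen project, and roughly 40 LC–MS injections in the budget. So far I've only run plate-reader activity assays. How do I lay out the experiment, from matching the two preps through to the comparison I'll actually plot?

Use four peptides, both enzymes and three independent digests, totalling 24 injections. Spend eight more on pilots, four on no-enzyme controls and four on blanks. Choose pure, varied peptides, ideally 30-mers or longer for more internal products.

Match the preps by protein concentration and a Coomassie gel, since their fluorogenic activities naturally differ. Digest 40 µM peptide with 1 µg of 20S in 50 µL of detergent-free HEPES, pH 7.8, at 37 °C. Acidify and freeze aliquots at 1, 2, 4 and 8 hours. Pilot the two-hour samples, then inject those nearest an estimated 50% consumption in random order.

Plot each bond's share of cleavage signal for both enzymes, then the spliced share of product signal, paired by substrate. Separate internal products from those retaining a substrate end, which tend to include more spliced sequences. Exclude impurities found in controls and products sharing their deletion junctions, because both mimic splicing.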